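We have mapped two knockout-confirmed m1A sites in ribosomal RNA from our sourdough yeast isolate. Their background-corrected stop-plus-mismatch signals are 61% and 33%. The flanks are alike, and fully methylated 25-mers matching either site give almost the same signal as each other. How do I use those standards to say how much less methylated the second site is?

Those standards cannot show that it is less methylated at all. In native RNA, reverse transcriptase may silently bypass one m1A much more often than another, even when matching oligonucleotides behave alike. Leave the sites unranked at 61–100% and 33–100%, assuming equal recovery of stopped and extended cDNAs. Then isolate a fragment around each site from the sequenced RNA and run nucleoside LC-MS with an isotope-labelled standard. Calculate occupancy as m1A/A times the fragment's adenosine count. Evidence for unequal detection is thin, so check yours by dividing each signal by its occupancy.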